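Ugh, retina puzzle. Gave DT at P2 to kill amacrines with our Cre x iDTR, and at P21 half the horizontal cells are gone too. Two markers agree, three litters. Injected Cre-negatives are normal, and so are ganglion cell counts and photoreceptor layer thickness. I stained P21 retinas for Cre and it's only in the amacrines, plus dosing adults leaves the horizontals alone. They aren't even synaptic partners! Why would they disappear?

Most likely the toxin killed them directly. Horizontal and amacrine cells arise from precursors sharing genes such as Foxn4 and Ptf1a, and brief embryonic Cre expression would recombine the DTR allele permanently. Cre staining at P21 can't see that history.

The adult result is the catch, since recombined cells should stay sensitive. But toxin access or receptor levels may differ with age, and the result only counts if that dose killed adult amacrines efficiently.

I'd test it in this order:

1. Stain uninjected P2 and adult retinas for DTR (HB-EGF) with Lhx1 or Onecut1, alongside Cre-negative controls. Even faint receptor in P2 horizontals strongly favors direct killing, since little is needed. An Ai14 cross helps, but reports a different allele. Read it at P2, as a later negative may not reflect the dosing age.

2. Collect daily after DT for cleaved caspase-3 and horizontal counts, for at least a week and until the deficit appears. Death alongside the amacrines suggests direct toxicity, but direct killing may also come days later and be over quickly. Loss of cells negative for both DTR and reporter at P2 suggests missing trophic support or bystander injury, neither of which needs synapses.

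3. Check the full depth of your existing P21 sections. Horizontals migrate back outward from the amacrine layer around birth, so stranded cells could be missed in an outer retinal count.

If they carry DTR, use a driver that turns on later in your amacrines of interest, or a CreER induced postnatally. If they don't, dose at P2, P6 and P12 to map the window of dependence.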